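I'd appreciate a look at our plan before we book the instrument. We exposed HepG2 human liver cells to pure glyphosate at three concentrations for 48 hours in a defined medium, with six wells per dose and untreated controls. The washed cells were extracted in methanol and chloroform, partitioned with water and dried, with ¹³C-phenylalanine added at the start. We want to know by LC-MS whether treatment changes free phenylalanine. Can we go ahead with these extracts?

Quantify each extract against the ¹³C-phenylalanine you added, using a calibration curve that spans your samples. That corrects for handling losses and ion suppression, which are the main analytical errors here.

Glyphosate and a water partition would make me hesitate if these were plants. There, the herbicide can raise arogenate, which becomes phenylalanine in unbuffered extracts, and a labelled phenylalanine standard cannot reveal the gain. Such samples need a pH 10 partition. Your cells are human, however, and have no shikimate pathway. They make no arogenate and take their phenylalanine from the medium, so your extracts are fine as they are.

Redissolve them in your usual injection solvent and run them in random order, with an extraction blank and repeated injections of a pooled sample. Confirm the peak by its coelution with the label, and divide each amount by cell number or protein, since the higher doses may leave fewer cells. Then compare each dose with the controls, and repeat on independent passages before concluding that there is an effect.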